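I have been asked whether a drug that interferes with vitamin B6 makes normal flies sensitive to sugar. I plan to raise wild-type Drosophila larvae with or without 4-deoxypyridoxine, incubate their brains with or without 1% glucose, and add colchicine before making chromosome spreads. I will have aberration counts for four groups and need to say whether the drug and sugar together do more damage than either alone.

One group combines sugar with a shortage of pyridoxal phosphate (PLP). In brains of the pyridoxal kinase mutant dPdxk¹, that combination leaves spindles in about two fifths of mitotic cells despite colchicine. Whether an antagonist does the same, or glucose does it in normal brains, is unknown. Identical dosing therefore cannot assure me of identical arrest.

I will look for anaphases in all four groups and immunostain parallel brains for tubulin, counting the mitotic cells that still have spindles.

If any do, I will try 1.7 mM tyrosine throughout the incubation, in every group. It roughly halves resistance in the mutant, and repeating the stain will tell me whether it helps here. I will also score breakage with and without it, since the evidence that it leaves breakage alone is limited and comes from the mutant.

PLP belongs only in a rescue control. Although it improves the mutant's arrest, it strongly suppresses sugar-induced breaks.

If the spindles are all gone, my protocol stays as it is. Otherwise I add tyrosine and run the comparison.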